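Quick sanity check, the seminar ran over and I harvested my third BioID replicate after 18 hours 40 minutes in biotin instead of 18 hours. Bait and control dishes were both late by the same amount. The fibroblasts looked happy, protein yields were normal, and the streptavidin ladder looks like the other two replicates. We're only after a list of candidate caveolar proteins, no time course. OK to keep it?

Yes, keep it. Forty extra minutes is under 4% of an 18 hour incubation, and BioID labels slowly enough that the difference should disappear into ordinary replicate variation. Your bait and control stayed matched, and the healthy cells, normal yields and similar streptavidin pattern all support treating it like the other two.

Record the actual time in your notebook, describe the labeling as approximately 18 hours in the methods, and analyze all three together without any correction. If the pulldowns are still ahead of you, do them side by side with the same bead lot, since that handling will matter more than the seminar did.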